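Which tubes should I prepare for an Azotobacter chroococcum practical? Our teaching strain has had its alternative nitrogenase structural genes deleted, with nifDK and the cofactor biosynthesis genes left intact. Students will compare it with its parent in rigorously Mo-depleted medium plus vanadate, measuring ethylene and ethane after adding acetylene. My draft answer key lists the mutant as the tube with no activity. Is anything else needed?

Pilot it before printing that key. Under those conditions, the corresponding A. vinelandii mutant can make as much ethylene as its parent, with the same roughly 0.6% ethane. It accumulates NifDK, plausibly carrying vanadium cofactor, so ethane does not prove that alternative nitrogenase proteins are working.

That evidence is thin, and the expectation is untested in your species. Calibrate from blank to full parental output, and give students cell-free tubes for background. If the mutant is active, check its deletions, NifDK abundance and cellular Mo before calling it contaminated.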